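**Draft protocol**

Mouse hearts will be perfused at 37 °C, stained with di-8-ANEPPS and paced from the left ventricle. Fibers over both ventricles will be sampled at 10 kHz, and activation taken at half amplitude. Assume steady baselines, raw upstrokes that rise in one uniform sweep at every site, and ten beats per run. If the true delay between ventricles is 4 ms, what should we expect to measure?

**Comments**

Such a short delay raises doubts about sampling speed, but at 10 kHz it spans forty samples.

A subtler issue is that light is gathered through a thin wall, and an instrument that sees past its target reports the background as part of it. Over the mouse right ventricle, septal light probably explains why half-amplitude times often run about 2 ms late with this pacing, an error that derivative timing roughly halves. However, that requires a slow second phase to lift the peak and move the halfway point. Your upstrokes have none, although the dye and sampling are fast enough to show one. Expect about 4 ms, and proceed as drafted.

1. Measure each upstroke's baseline and peak.
2. Take the 50% crossing and average it over the ten beats.
3. Subtract left ventricular from right ventricular times, and report the delay with its spread.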